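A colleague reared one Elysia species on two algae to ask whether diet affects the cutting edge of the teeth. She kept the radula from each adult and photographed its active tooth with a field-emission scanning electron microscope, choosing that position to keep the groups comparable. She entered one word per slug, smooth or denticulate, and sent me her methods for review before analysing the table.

This table could present differences among teeth as differences among slugs, and then attribute them to diet. An Elysia with a smooth active tooth may still carry denticles on older, descending teeth. Excellent resolution cannot reveal them outside the photographed field.

I recommend returning to the saved radulae before running any test. Orient each on its side, map it, and index the teeth in both directions from the active one. Photograph the full edge of all reachable, fully developed teeth along both limbs, however uniform they initially seem. List each tooth's position, damage and state, confirming smoothness by tilting and leaving blocked, soiled or fractured edges unscorable.

Replace the single word with denticulate and scorable totals for each limb, keeping the slug as the replicate. Identify mixed individuals and show both edge types with their positions. Such individuals would also make this character unsafe as a sole species marker.

Denticulate unused teeth and smooth used teeth, repeated across adults, would support wear, which remains an untested explanation. If the states are scattered, she should say so and leave the cause open.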